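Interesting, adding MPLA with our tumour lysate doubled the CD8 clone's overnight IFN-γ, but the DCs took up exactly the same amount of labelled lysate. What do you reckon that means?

My bet is that MPLA made the DCs better stimulators, through IL-12 and costimulation. It could also have improved cross-presentation after uptake, which equal labelling doesn't rule out.

- To separate these, pulse DCs with titrated minimal peptide after treatment with or without MPLA, then wash. A similar boost at subsaturating doses points to general activation, while a boost mainly with lysate suggests processing.
- To check for a cytokine effect, block IL-12 and stain the clone for CD137. More IFN-γ with unchanged CD137 suggests amplification of similar antigen recognition. Check CD80, CD86 and MHC I on spare DCs.
- Include MPLA-treated DCs with no lysate or antigen-negative lysate, since cytokines alone can drive IFN-γ. If those wells rise, wash the DCs before adding the clone and shorten the coculture.

If it looks like processing, MPLA may be diverting antigen to the cytosol and proteasome, though that's uncertain for lysate. Compare sensitivity to 0.25 µM epoxomicin with and without MPLA, checking that viability and MHC I hold.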